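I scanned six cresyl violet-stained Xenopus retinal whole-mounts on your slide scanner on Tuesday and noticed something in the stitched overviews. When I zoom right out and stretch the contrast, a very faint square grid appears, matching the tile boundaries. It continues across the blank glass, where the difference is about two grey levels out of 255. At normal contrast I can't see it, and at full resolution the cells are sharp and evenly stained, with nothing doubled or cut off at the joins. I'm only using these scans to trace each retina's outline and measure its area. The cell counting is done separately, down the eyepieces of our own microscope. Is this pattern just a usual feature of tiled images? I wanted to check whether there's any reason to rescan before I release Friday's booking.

Yes, that's a normal feature of tiled images, and there's no reason to rescan. Go ahead and release Friday's booking.

Each tile is very slightly brighter in some parts than others because the illumination and optics are never perfectly even. The scanner corrects for most of this, but a trace remains and repeats in every tile, so it shows up as a grid when you stretch the contrast. Its presence on the blank glass tells you it comes from the imaging, and two grey levels out of 255 is less than 1% of the range.

Your outlines and areas depend on the geometry of the scan, which a brightness difference doesn't alter. Sharp cells with nothing doubled or cut off at the joins show that the stitching is sound, and your counts through the eyepieces are independent of the scans anyway.

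Just trace at normal contrast. If you use a threshold or wand tool, the stained tissue should stand well clear of the grid. The one thing to watch is the scale if you export a smaller overview for tracing, since the pixel size must match that export. For example, an image downsampled by four has pixels four times as wide, and using the original calibration would make your areas sixteen times too small.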